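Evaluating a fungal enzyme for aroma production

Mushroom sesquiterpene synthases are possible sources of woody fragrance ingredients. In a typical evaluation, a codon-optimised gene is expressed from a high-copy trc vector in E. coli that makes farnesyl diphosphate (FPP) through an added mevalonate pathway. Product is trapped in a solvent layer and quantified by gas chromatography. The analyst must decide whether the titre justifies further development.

A quick verdict could reject a useful enzyme merely because the cells contain too little of it. Neither codon optimisation nor a strong ribosome-binding site guarantees that trc is sufficient. Scarce synthase also leaves FPP unconsumed, and this inhibits mevalonate kinase.

A fair evaluation begins with the synthase alone under T7 on a ColE1-type plasmid, in a DE3 lysogen that provides T7 RNA polymerase. The precursor genes remain moderately expressed, for example from lacUV5 on p15A. A trc control shares the host and precursor plasmid. Both strains are induced at several IPTG concentrations and sampled daily for three days, before any medium development. Titre is the overlay concentration multiplied by the ratio of remaining overlay volume to aqueous volume.

Higher titre accompanied by more soluble enzyme and less FPP indicates that synthase was limiting. Persistently high FPP calls for a look at folding or slow catalysis. Improvements can range from slight to roughly threefold, and experience is limited to a few bacterial and plant enzymes, so a fungal candidate needs its own comparison.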